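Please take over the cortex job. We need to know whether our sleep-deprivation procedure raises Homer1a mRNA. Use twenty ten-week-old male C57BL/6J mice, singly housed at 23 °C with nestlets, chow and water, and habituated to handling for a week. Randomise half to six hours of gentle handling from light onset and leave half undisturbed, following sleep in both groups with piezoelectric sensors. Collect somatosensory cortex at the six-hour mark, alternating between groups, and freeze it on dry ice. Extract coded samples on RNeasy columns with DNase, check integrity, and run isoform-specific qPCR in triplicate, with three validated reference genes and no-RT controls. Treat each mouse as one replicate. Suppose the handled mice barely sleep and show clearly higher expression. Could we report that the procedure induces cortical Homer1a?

What matters most here is how closely the claim matches the comparison. Gentle handling brings touch, movement and some stress along with wakefulness, and Homer1a responds to neuronal activity, so stimulation could contribute to a rise in somatosensory cortex. That would complicate a claim about sleep loss alone. Your question concerns the procedure, however, and those effects are part of it, which makes undisturbed mice the appropriate comparison.

The design does require controls that would otherwise be asleep. C57BL/6J mice sleep much of the early light period, and nesting material and habituation should help them settle at 23 °C. Their very low melatonin production does not remove that daily pattern. Piezoelectric scoring infers sleep from breathing and movement, so handling can contaminate the signal and brief sleep episodes may be missed. This limits the precision of the sleep totals, but is unlikely to create a difference of several hours between groups.

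The assay could mislead if it treated Homer1 as a single transcript, since the constitutive long forms would dilute the inducible signal. Isoform-specific qPCR deals with that. Because the distinctive Homer1a sequence comes from a region that is intronic in the long forms, genomic DNA could also amplify, but DNase and the no-RT controls cover this. Three validated reference genes make a shifting denominator unlikely.

Time of day and collection stress are the remaining candidates. Alternating groups at the six-hour mark balances circadian timing, and a brief disturbance just before dissection leaves little time for Homer1a to accumulate, since it rises over tens of minutes or longer. Any induction in awakened controls would tend to shrink the difference. Single housing applies equally to both groups.

I would run this as planned. Given clearly higher expression, the risk of a misleading conclusion is low, and I would be confident reporting that the six-hour gentle-handling procedure induces Homer1a mRNA in the somatosensory cortex of these male mice.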